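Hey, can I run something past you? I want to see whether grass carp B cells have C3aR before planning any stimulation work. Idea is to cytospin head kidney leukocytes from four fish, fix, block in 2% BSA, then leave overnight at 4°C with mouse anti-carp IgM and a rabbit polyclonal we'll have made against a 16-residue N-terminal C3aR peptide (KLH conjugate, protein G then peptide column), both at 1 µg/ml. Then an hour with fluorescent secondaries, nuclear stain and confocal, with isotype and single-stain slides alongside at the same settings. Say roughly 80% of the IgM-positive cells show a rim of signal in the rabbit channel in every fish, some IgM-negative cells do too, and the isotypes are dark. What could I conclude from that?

This kind of staining was worked out largely on mammalian cells, and it relies on antibodies binding through their antigen sites, secondaries distinguishing the primaries, and enough cytoplasm to tell the surface from the interior. Head kidney cells bring autofluorescent phagocytes and their own immunoglobulin, but your dark isotypes argue against autofluorescence, general IgG sticking or secondaries binding carp IgM. Clean single stains would also exclude crossover from the IgM channel.

What isotypes cannot test is whether the new antibody recognises another carp protein. The peptide column should remove nearly all the anti-KLH and unrelated rabbit antibodies, and 1 µg/ml is a modest concentration. To explain your result, the remaining antibodies would need to bind a similar, accessible epitope on most B cells. That is possible with a peptide antibody, but less likely than binding the intended target if the sequence is unique in the carp proteome. Staining of some IgM-negative cells is expected, since myeloid cells commonly express C3aR.

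The property these cells do lack is roomy cytoplasm. A small lymphocyte has only a thin shell around its nucleus, and cytospinning and fixation can let antibodies inside, so intracellular receptor could also appear as a rim. That limits what you can say about location, but not whether the protein is present.

I would conclude that about 80% of head kidney IgM-positive cells are C3aR-immunoreactive in all four fish, most likely because they express the receptor, and that some other leukocytes do too. That is a reasonable basis for planning stimulation work. It does not yet establish surface availability or signalling. Live-cell staining would settle the location, and staining C3aR-transfected versus untransfected cells, together with detecting the transcript in sorted B cells, would firm up the identity for publication.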